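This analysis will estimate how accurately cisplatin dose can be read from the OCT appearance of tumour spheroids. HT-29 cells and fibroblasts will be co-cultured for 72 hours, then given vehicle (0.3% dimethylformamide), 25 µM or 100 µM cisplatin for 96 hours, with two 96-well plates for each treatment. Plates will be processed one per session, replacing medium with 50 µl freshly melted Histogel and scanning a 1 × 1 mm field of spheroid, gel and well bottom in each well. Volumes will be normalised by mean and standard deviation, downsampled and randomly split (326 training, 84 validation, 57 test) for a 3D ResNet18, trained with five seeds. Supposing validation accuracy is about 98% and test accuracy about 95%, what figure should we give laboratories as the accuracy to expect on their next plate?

Each plate holds one treatment and is embedded and scanned in its own session, so dose is tied to gel preparation, gel depth, well-bottom position and instrument state. The random split puts wells from all six plates into training, validation and test sets. The network could therefore score 95% by recognising plates. This is a realistic shortcut, because gel and plastic are in every volume, and normalisation and downsampling leave their geometry and coarse texture intact. Cisplatin probably does alter the spheroids visibly, but these scores cannot separate that signal from session identity. Five seeds share the same confounding.

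We will therefore give laboratories no expected accuracy from this split. The 95%, about 54 of 57 volumes, will be reported only as accuracy on further wells from plates already seen in training. Performance on a new plate could be similar or could fall towards the chance level of about 33%.

With the existing data, we will train on one plate per treatment, test on the other three, and then swap them. We will also train on volumes with the spheroid removed, since high accuracy from background alone would show that the shortcut is available. Six plates can give only a rough check. A quotable figure will require doses randomised within plates, several independent cultures and sessions, and testing on entirely held-out plates, with uncertainty calculated across plates.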